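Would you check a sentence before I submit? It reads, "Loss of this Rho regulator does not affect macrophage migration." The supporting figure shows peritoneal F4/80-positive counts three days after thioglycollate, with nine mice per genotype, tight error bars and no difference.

Your figure supports only "accumulation was similar." Poorly motile cells can reach ordinary numbers, possibly because they also leave slowly.

To test migration, provoke exit. On day 4, randomize both genotypes to 1.25 µg intraperitoneal lipopolysaccharide or vehicle, and lavage at four hours. Confirm that wild-type counts fall, then compare the LPS/vehicle ratios through the interaction term in a log-count model. In every case, also measure basal and MCP-1-driven transwell migration using cells never given LPS. Keep your sentence, limited to these conditions, only if both assays' confidence intervals meet prespecified equivalence limits.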